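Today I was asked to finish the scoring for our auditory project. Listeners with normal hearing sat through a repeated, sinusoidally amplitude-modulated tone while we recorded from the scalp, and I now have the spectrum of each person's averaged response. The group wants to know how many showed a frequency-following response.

These spectra arise from neurons locking to a sound with three components: the carrier, and two sidebands one modulation frequency above and below it. Although the sidebands are quieter, a healthy listener occasionally shows a peak only there, so counting carrier peaks could leave my total short.

I will set aside components that land on mains harmonics and test the remaining K against surrounding noise bins, each at 0.05/K. Anyone passing anywhere goes into my count. How often this matters is poorly established, so I will also tally the sideband-only listeners separately.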